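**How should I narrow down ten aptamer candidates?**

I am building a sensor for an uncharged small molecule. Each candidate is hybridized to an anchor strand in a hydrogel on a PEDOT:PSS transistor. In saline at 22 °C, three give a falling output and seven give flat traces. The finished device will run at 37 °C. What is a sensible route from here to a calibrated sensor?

**Best answer**

Most people would take the strongest responder and re-zero it at 37 °C. That corrects the baseline, but the response itself can vanish or change sign on warming.

Your DNA layer acts as a capacitor, C = εA/t, with permittivity ε, area A and thickness t. Its charge Q offsets the gate by roughly Q/C. Compaction on binding lowers the output and extension raises it, with no strand release required. Temperature alters the unbound fold, so the same sequence may shrink, stretch or bind without moving.

1. Retest all ten at 18, 21, 25, 30, 35 and 37 °C. The run that matters most is at 37 °C in your real medium.
2. At each setting, wait for a stable baseline, then add ascending concentrations for about 15 minutes each. Run triplicates and a nonbinding control strand. Compare amplitudes within one device, since devices differ.
3. Fit the output change S against concentration c with S = Smax·c/(K + c). Keep the sign, allowing a negative plateau Smax. The apparent dissociation constant K may exceed the solution value.
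4. Accept reproducible dose responses in either direction. Discard a candidate only if it is flat at every temperature you could use.
5. Choose one that responds clearly around 37 °C. Below saturation, read unknowns as c = K·S/(Smax − S), using only the fit from operating conditions.
6. Check the gel by nonfaradaic impedance spectroscopy. Capacitance should move opposite to the output.
7. Before calling a flat candidate a nonbinder, run titration calorimetry at several temperatures. Binding with an enthalpy that barely varies with temperature suggests little shape change.

Support for the reversal is limited to cortisol aptamers on one platform in buffered saline, so determine the direction and silent range for each sequence and medium. Also, thickness is inferred here, and amplitude cannot quantify it.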